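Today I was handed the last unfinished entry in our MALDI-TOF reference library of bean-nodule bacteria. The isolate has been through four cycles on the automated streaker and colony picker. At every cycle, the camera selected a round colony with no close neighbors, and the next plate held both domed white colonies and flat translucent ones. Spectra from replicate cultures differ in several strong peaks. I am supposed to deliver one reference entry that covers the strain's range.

I should disperse a colony with detergent and see whether its descendants breed true before I combine any spectra. The camera sees a colony's outline, but cannot tell how many cells founded it. Two organisms clinging together could pass all four cycles, and I would then build both into one reference. Plant passage would not settle it, since partners can share a nodule.

1. I will run BOX-PCR on at least three independent cultures. Marked disagreement would point toward a mixture, while one wandering band would mean little.

2. I will suspend a single colony in buffer containing sodium deoxycholate and vortex it at full speed for five minutes. This is the essential step that the robot never performs. Lacking an established concentration, I will try several dilute levels and buffer alone, then choose one that spares both types. Otherwise I could kill a partner and believe I had separated it.

3. I will plate dilutions and hold them for at least a week before picking several colonies of each type. A two-day scan could miss slow growers.

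4. I will replate each line, looking for one morphology and a repeatable fingerprint.

5. I will inoculate beans with each line separately, leaving some plants uninoculated. A pure nodulator should return only its own type. I will keep non-nodulators as possible companions.

6. I will sequence 16S and housekeeping genes and compare fingerprints, since two strains can share a species name. Any unexpected nodulator gets checked for nodC and nifH.

If the lines are stable and genetically different, each gets new spectra and its own entry. If they match genetically and dispersed cells still produce both forms, I will consider dimorphism. The treatment rests on little evidence, and my buffer-only tube will help show whether detergent adds anything here. Meanwhile, I am marking the entry "purity unresolved."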